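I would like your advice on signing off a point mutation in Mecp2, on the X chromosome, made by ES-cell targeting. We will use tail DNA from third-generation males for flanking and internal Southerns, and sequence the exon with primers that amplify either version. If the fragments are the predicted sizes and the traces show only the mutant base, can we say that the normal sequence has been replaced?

Yes. A normal copy retained in a large duplication escapes these checks when a second chromosome supplies normal sequence anyway, as in an autosomal heterozygote. Your animals are males of the final line with a single X, so nothing could mask such a copy. Your primers would amplify it, and it would appear as a second peak at the mutated position. Run the Southerns and sequencing as planned, without adding a dosage assay. With correct fragments and purely mutant traces, report the allele as a replacement.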